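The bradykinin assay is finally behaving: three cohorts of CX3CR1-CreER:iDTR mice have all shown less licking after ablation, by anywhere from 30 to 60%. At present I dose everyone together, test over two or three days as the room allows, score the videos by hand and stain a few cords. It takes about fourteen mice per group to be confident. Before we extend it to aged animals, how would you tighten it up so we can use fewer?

I would first fix the interval between the last DT dose and testing at three days. Even weeks after tamoxifen, DT also kills DRG macrophages, which can promote pain themselves. Their numbers recover by about day 3, while spinal microglia remain largely absent through day 4, so mice tested earlier probably lack both. That is my best bet for your 30 to 60% spread, and you can check it now by plotting existing scores against days since DT, with controls alongside.

1. Book the room first, then stagger dosing so that every mouse gets bradykinin on day 3 (last dose is day 0), at the same time of day. Balance each batch for genotype and sex, and give controls both tamoxifen and DT.

2. Standardize the stimulus. Use single-use aliquots of one bradykinin batch, one injector and a fixed volume, after 30 to 60 minutes of habituation. Decide beforehand that leaked injections are excluded.

3. Score blind, over a fixed window, with a written definition of licking. Have someone rescore ten videos, and consider automation only if you disagree substantially.

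4. Collect cord, lumbar DRGs and paw skin from every mouse straight after testing. This separates poor depletion from behavioral noise and shows whether only microglia were missing.

5. Include batch and sex in the analysis, so that their variation does not inflate your error term.

Run one cohort this way, then recalculate the group size using a conservative effect estimate, since the effect may shrink once DRG macrophages are back. Numbers scale with variance, so for the same effect, cutting the standard deviation by a quarter would take you from fourteen to about eight or nine. If staggering is impractical, run smaller cohorts that each fit into one session.

For the aged animals, pilot three or four per group first, because depletion, DT tolerance and baseline licking may all differ. The window may also shift with age or regimen, so stain cord, DRGs and skin before DT and on days 2, 3 and 4, using about six mice per point. Keep the gap between tamoxifen and DT the same as in the young mice, at least three weeks, and allow spares for attrition.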